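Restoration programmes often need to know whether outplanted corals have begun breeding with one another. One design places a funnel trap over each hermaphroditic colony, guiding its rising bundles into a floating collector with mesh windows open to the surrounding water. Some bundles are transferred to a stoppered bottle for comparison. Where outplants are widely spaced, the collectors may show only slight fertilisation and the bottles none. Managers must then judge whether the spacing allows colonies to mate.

Genotype larvae from the collectors before approving the spacing, unless the species is known to be strongly self-incompatible. A funnel gathers a colony's sperm along with its eggs, so slight fertilisation may involve no second parent. A negative bottle does not exclude this. Selfing can be delayed for hours, and an early reading may precede it. The delay has been little studied, so examine bottles and collectors at about three hours and again at six.

Biopsy the trapped colonies and nearby gravid ones. Separate embryos no later than four cells, grow them for about 36 hours, and compare them with the adults at several hundred filtered SNPs. Include the trapped colony among the possible sires, allowing for typing errors and unsampled adults. Selfed offspring have only maternal alleles and about half the maternal heterozygosity, while outcrossed offspring carry foreign alleles.

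The figure managers need is total fertilisation multiplied by the proportion of larvae that are outcrossed. Until that proportion is known, the collector count is only a ceiling, and mating between outplants may be nil.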